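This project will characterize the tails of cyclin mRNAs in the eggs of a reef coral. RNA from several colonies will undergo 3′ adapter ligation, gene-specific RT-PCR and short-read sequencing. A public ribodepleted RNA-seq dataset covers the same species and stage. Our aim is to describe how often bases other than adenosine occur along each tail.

We will watch for abundant uridine at the first tail position. Sea anemone cyclin amplicons show far more there than other methods do. Our leading suspicion is that the workflow inflates it, and it may do so in coral too. Since reprocessing amplicon reads cannot exclude their own bias, we will extract a few dozen UTR–tail junction reads per transcript from the public data and verify the boundary against the genome. In both datasets, we will divide each position's non-A counts by the tails reaching it. We will interpret matching positions and frequencies, and report the rest as unresolved.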